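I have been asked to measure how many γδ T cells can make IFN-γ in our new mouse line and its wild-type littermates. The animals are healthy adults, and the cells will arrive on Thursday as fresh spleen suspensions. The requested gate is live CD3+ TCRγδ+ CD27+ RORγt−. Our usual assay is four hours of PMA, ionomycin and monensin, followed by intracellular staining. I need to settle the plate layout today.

Will this stimulus reveal what the cells can make? It would fall short for RORγt+ γδ T cells from the small intestinal lamina propria. Those need 3 hours with IL-23 first, and even IL-12 priming undercounts their IL-17A/IFN-γ double producers. But my cells are splenic, CD27+ and RORγt−, a population that readily makes IFN-γ with PMA and ionomycin directly. I will run our usual four-hour assay, include a monensin-only well for each mouse, and subtract its IFN-γ+ percentage before comparing genotypes.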